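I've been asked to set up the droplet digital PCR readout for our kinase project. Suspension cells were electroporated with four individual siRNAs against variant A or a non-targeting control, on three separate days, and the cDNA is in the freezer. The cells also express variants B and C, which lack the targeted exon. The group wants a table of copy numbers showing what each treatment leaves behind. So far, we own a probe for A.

I need probes for B and C too. Copying their control counts down the table would be guessing, because an siRNA often shifts isoforms it doesn't match. One may push them up and another down, usually by less than A changes. Counting droplets for A, however precisely, won't reveal that. I'll measure all three variants in every sample, normalize to reference transcripts, divide by control, and report each level alongside the shifts in A/B and A/C. Changes that recur across days and exceed control variation count as real.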